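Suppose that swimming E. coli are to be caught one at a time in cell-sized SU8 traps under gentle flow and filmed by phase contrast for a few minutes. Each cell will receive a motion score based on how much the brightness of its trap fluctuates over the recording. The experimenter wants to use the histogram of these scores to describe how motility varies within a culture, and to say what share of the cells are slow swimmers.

Expect two peaks, about threefold apart, but do not count them as two kinds of cell. Trapped swimmers alternate between vigorous and weak motion. The low peak therefore holds both cells that stay slow and capable swimmers filmed mostly during a quiet spell. Replicates repeat this error without revealing it.

To tell them apart, follow each cell through time. Record for 3–5 minutes at 50 frames per second, extract the trap's mean intensity, and trim off entry and exit. Slide a 5-second window along the remainder and calculate

M(t) = SD(window)/SD(empty trap),

where SD is the standard deviation. M describes confined motion and is not a swimming speed.

Now plot M(t) for the cells in the low peak. If many climb to the level of the high peak, the histogram overcounts persistently slow cells. If they remain low even in longer recordings, keep the whole-recording scores and compare those cells with dead and motor-stopped controls.

Name a slow subpopulation only after this inspection. Report the time spent slow and the share of cells that stay slow separately, together with the recording length.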